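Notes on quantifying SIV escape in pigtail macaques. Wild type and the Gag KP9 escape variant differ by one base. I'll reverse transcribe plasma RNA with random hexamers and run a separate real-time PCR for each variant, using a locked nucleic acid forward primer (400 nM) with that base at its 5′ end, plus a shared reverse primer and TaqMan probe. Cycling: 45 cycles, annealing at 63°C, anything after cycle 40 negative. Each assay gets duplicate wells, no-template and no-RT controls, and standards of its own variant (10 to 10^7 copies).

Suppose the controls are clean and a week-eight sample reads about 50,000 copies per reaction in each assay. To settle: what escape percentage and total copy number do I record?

A TaqMan signal reports amplification across the probe site. Since the probe and reverse primer are shared, all discrimination must come from the forward primer, so the question is how well it primes on the wrong variant.

Allele-specific priming normally puts the distinguishing base at the 3′ end, where a mismatch obstructs polymerase extension. Here it sits at the 5′ end, leaving a perfectly paired 3′ end on either template. Locked nucleic acid can sharpen discrimination, but a terminal 5′ mismatch costs little duplex stability, and at 400 nM both templates should prime well. Once copied, the product carries the primer's sequence and amplifies as a perfect match. Resolving even a 1% minority would need a delay of more than about seven cycles, whereas the likely delay is roughly a cycle or less.

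If escape virus were entirely absent, 50,000 wild-type copies would therefore read about 50,000 in both assays. Pure escape virus, or any mixture, would do the same. The controls would still look clean, because none presents a primer with the opposite variant.

No escape percentage should be recorded, and the apparent 50% of 100,000 copies counts the same molecules twice. The total is provisionally about 50,000 copies per reaction, with composition undetermined. Running each assay on the opposite standard should confirm the cross-reaction. The primers should then be redesigned with the distinguishing base at the 3′ end and validated on known mixtures, or the sample should be sequenced across KP9.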